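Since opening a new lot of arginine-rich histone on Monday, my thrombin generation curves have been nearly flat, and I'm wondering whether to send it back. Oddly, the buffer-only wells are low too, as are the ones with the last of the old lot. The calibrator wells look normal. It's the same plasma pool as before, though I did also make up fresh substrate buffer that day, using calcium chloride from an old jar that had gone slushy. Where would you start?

I'd start with the calcium chloride and hold on to the histone. Low buffer-only and old-lot wells point to something shared, and a slushy jar has absorbed water, so you weighed out less calcium than intended, possibly too little to overcome the citrate. The calibrator doesn't need calcium, so its normal signal fits and also suggests the substrate and reader are fine.

Remake the buffer with a purchased 1 M calcium chloride solution or an unopened jar, checking which hydrate you have. In the standard calibrated thrombogram, you want 100 mM in the substrate mix, giving about 16.7 mM in the well.

Then compare Monday's buffer with the new one on a single plate, using the same plasma and trigger without histone. If the new buffer restores the curves, you have your answer. Include both histone lots with the new buffer too, so you can judge the new lot in the same run.

If both buffers give flat curves, try fresh tissue factor and phospholipid, since a failed trigger also spares the calibrator. After that, check the buffer's pH and try another plasma aliquot, thawed quickly at 37 °C, or a commercial control plasma.

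Discard the jar and repeat everything run with Monday's buffer. I'd only contact the supplier if the new lot still misbehaves once your controls recover.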